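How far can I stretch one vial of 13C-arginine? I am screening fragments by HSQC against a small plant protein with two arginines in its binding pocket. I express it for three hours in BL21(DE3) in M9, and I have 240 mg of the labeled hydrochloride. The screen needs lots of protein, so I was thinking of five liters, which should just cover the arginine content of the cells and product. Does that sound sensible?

Keep the free arginine at 80 mg/L or more, and cut the volume to 2.5 liters at most. Your vial holds 200 mg after dividing by 1.2 for the salt, so five liters would give only 40 mg/L. Incorporation is sigmoidal, remaining low around that dose and topping 85% at 80–120 mg/L. Feedback inhibition isn't enough to make a biomass estimate work. Results are mixed across labs, so first try small cultures spanning 40–160 mg/L and pick the lowest dose where arginine signal per unit of protein levels off.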